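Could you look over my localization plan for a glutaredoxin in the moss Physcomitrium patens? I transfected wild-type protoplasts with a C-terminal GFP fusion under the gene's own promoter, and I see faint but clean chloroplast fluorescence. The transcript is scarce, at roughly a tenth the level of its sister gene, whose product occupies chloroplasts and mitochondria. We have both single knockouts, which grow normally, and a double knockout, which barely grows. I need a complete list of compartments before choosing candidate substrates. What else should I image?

The most useful addition is the same construct in the sister gene's knockout. A scarce protein can be undetectable in one compartment while an abundant, redundant paralog is present, even with more sensitive imaging. Your mutants suggest redundancy, and the paralog's distribution points to mitochondria.

1. Verify the sister gene's single knockout. Leave the double mutant aside, because its poor health would complicate interpretation.
2. Prepare wild-type and knockout protoplasts together, and transfect both with your native-promoter fusion. This comparison matters most because it tests for another pool without changing the promoter.
3. As a second test, transfect wild type with a version driven by a strong promoter that works in moss.
4. Stain mitochondria, include the tagged paralog as a positive control, and set thresholds from dye-only cells of each genotype.
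5. Image after about a day, or at your established expression time. Match settings between genotypes and expose for mitochondria, even if chloroplasts saturate.
6. Judge overlap in single optical sections, since projections can superimpose separate organelles. Record the fraction of positive cells in each preparation.

Mitochondrial signal in both the knockout and the strong-promoter sample supports targeting there. Signal with the strong promoter alone could be mistargeting. If the knockout reveals a pool, measure your gene's transcript to check for compensatory induction, and seek support from wild-type mitochondrial proteomics or compartment-specific complementation.

List each location with the conditions that revealed it, because a mutant cannot tell you how much resides there in wild type. The evidence for this effect is qualitative and narrow, so it may not carry over to your moss proteins. You can check a positive result by restoring the paralog and seeing whether the signal fades. The mechanism is unknown, so avoid describing it as competition for import.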